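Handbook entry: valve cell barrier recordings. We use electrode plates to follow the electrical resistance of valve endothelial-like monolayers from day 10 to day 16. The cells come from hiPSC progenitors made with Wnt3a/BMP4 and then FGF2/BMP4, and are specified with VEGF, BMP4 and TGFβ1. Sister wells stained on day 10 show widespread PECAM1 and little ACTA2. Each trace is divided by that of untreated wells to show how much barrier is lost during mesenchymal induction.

The usual practice is to release cells on their day-10 stain, but cells that pass can still become mesenchymal during the recording. Dividing by a deteriorating reference then understates barrier loss.

1. Replate day-4 progenitors on Matrigel at 100,000 cells/cm², with 10 µM Y27632 for one day to aid survival.
2. Specify in E6 with 100 ng/mL VEGF-165 alone, feeding every other day. This change matters most, because BMP4 and TGFβ1 probably start the transition you intend to measure.
3. Keep reference wells at that dose through day 16, because lower doses are unproven.
4. On day 10, induce test wells by replacing VEGF with 100 ng/mL FGF2 and 50 ng/mL TGFβ1.
5. Inspect raw reference traces, because ratios conceal a falling baseline.
6. Stain both groups on day 16 and compare with day 10, because resistance cannot establish identity. References should retain cobblestone shape, PECAM1 and nuclear NFATC1.

Support for this recipe is thin, and labs differ in whether and when they see drift. Complete step 6 for every line on our electrode plates.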